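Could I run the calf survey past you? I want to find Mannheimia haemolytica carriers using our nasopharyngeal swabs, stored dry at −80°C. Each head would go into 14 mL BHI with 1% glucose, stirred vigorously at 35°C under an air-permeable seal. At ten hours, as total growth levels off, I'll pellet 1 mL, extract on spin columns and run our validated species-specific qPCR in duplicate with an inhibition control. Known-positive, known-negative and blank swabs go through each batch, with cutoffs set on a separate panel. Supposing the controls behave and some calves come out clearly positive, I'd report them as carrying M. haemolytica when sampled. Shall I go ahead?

The claim you want to make concerns positive calves, so I'm looking for ways a clear signal could arise from an animal that wasn't carrying the organism. A related Mannheimia or another member of the Pasteurellaceae could multiply in the broth, but the qPCR is validated as species-specific and its cutoffs come from a separate panel. I see no particular reason to distrust it.

Transfer between cultures deserves thought, because vigorous stirring can generate droplets and enrichment would amplify a few stray cells. However, each vessel is sealed with a covering that admits air while limiting splashes, and negative and blank swabs go through the same process. They can't exclude every isolated event, but they should reveal a recurring problem.

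The step the controls say least about is growth from each individual swab. Dry freezing may kill some cells, competing flora may outgrow the survivors, and fermentation of 1% glucose may acidify the broth despite aeration. M. haemolytica could therefore be losing viability by the time total growth levels off. That would matter if you were recovering colonies, but qPCR still detects DNA in dead cells that pellet. Poor growth could leave a light carrier undetected, especially as you sample only 1 mL of 14, but it cannot create the target sequence. It would undermine calling negative calves clear, estimating true prevalence or inferring load from Cq, none of which you propose.

Could a positive reflect cells already dead in the calf? That is possible, but a trace of residual DNA would be diluted in the broth, making carriage the much likelier explanation for a clear signal. Your wording also makes no claim about persistence, serotype or disease.

I'm fairly confident that the main risk is missing some carriers, while the risk of wrongly labelling a clear positive is low. Go ahead as planned, and report those calves as carrying M. haemolytica when sampled.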